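A tube of cattle blood refrigerated at breakfast holds many dying neutrophils by evening. These short-lived white cells begin programmed death within hours despite the cold, so a late assay understates both their viability and their capacity to make microbe-killing oxidants.

Mouse blood on ice changes chemically. Over about two hours, plasma arginine can plunge while ornithine climbs, probably because the enzyme arginase converts one to the other. In each case, cooling fails to stop the clock, and the analyst finds too little of the initial state and too much of a later one.

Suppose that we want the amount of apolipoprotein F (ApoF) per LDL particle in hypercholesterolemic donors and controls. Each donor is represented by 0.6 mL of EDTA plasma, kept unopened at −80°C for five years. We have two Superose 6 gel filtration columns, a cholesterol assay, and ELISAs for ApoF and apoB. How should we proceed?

The question concerns how components were arranged at collection, yet they have shared a tube ever since. Associations that nothing locks in place can come apart, even in a freezer. ApoF on LDL corresponds to the living cell or the arginine, and after five years very little will remain. Measuring it alone would suggest that neither group's LDL carries much ApoF.

Prompt processing solves the two blood problems, but an archive calls for reconstruction. This is possible because ApoF shed from LDL forms its own peak near 96 kDa, whereas the 470 kDa HDL-associated pool appears unchanged.

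Pass the plasma through a 0.45 µm filter, load 250–500 µL on the columns in tandem, and collect 1 mL fractions. Locate LDL by cholesterol and the 96 kDa region with size standards. Assay ApoF from ahead of LDL to beyond albumin, dividing the peaks at the valleys. Estimate the original loading as moles of ApoF in the LDL and 96 kDa peaks together, divided by moles of apoB in the entire LDL peak.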